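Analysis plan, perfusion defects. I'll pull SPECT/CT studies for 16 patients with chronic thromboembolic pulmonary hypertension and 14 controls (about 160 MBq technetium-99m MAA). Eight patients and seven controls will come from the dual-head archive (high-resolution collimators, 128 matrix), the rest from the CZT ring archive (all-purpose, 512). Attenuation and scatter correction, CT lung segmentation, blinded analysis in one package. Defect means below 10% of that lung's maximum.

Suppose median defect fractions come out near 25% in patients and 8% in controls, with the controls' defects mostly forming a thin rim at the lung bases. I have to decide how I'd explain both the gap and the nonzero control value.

Let's put the scanners on the board first. Resolution and noise affect both the lung maximum and the edges, so the two systems could give different defect fractions. But each supplies eight patients and seven controls, exactly half of each group. A scanner offset therefore widens both distributions without plausibly creating a 17-point gap. We can confirm that by viewing the difference within each archive.

Now we ask whether the controls have real defects. Embolic defects tend to be segmental wedges, whereas a thin basal rim follows the diaphragm. SPECT averages minutes of breathing while CT captures one moment, so the CT outline can include basal voxels containing few counts, with mismatched attenuation correction and edge blur contributing. Roughly a centimetre of mismatch across both bases amounts to a few hundred millilitres, which is the right order for 8%.

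We would explain the gap as real perfusion loss from thromboembolic obstruction, and the control value mainly as a measurement floor from respiratory mismatch. Patients presumably share much of that floor, so the excess of about 17 percentage points is a better guide to disease burden than the full 25%.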